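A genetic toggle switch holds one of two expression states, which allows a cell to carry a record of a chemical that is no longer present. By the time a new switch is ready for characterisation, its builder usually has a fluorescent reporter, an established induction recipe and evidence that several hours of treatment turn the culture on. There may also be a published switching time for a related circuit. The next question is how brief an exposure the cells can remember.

A switching time arises from two processes: the inducer must inactivate a repressor, and the circuit must then move far enough to sustain its new state. Higher doses probably accomplish the first sooner and more completely. A recipe that works under continuous induction can therefore be much too weak for pulses, and a fivefold increase can sometimes cut hours to about half an hour. Reproducing a published time at the same dose does not establish an intrinsic limit.

1. Vary concentration and duration together. This step matters most. Test 1, 2.5, 5 and 10 times the customary dose for 15, 30 and 60 minutes, plus a duration known to work. Merely doubling the dose may miss the threshold. Check that the high doses leave growth unimpaired.
2. Wash twice and grow without inducer for several doublings. Treat a construct lacking the feedback repressor identically. If it stays on, residual inducer or reporter may be imitating memory.
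3. Measure individual cells and score the fraction above a threshold set from uninduced cells. Pulsed cells may be only a third or a quarter as bright as continuously induced ones.
4. At each concentration, find the shortest duration that gives the fraction you need. Extend the grid until more inducer is useless or toxic, then refine near the boundary. The fraction may level off well below 100%.
5. Follow the signal under the intended growth conditions, since persistence can depend on how often cultures are diluted.
6. Report duration, concentration, switched fraction and time since washout together. If only one dose was tested, say that higher doses may record much shorter pulses.

The evidence for the size of the gain is narrow, and the mechanism has not been tested directly, so run the grid for each circuit and inducer. Expect no gain where switching speed is already known to plateau with dose. Judge any application at the concentration it will actually encounter.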